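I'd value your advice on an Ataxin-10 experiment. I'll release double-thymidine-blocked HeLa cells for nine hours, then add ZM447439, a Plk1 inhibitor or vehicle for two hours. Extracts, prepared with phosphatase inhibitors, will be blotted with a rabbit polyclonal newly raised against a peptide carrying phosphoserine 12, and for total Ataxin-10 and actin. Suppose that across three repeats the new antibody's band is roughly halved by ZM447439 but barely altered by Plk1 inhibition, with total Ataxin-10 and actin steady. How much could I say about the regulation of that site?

Let's first ask what the new antibody sees. A polyclonal raised against a phosphopeptide can include antibodies that bind the unmodified sequence. But if those dominated, our band would follow total Ataxin-10, which stays steady while the band halves. Such binding would add a constant background and make us underestimate the fall, so it cannot readily create this result, although it could explain some of the remaining half.

Could it be seeing a different phosphoepitope, perhaps on a comigrating protein? That is possible with a new reagent, though a band at the right size makes the intended site the likeliest source. Loss of signal with phosphatase treatment and with an S12A mutant would secure the assignment.

Next, we are treating cells just as they pass through mitosis. ZM447439 weakens the spindle checkpoint, whereas Plk1 inhibition holds cells in prometaphase. To explain everything, ZM447439 would have to roughly halve the relevant mitotic population. That is less likely than it would be in drug-arrested cultures, because our vehicle cells are exiting too, but it could contribute. Repeating with MG132 to prevent exit, and scoring mitotic cells by morphology or MPM-2, would separate these effects.

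We can say that the phosphoserine-12 antibody signal is reduced by ZM447439 and largely insensitive to Plk1 inhibition under these conditions, without a change in protein abundance. The likeliest reading is that serine 12 phosphorylation depends at least partly on Aurora activity, probably Aurora B. We cannot yet claim direct phosphorylation, which needs a purified kinase assay, or exclude Plk1 involvement at other stages.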